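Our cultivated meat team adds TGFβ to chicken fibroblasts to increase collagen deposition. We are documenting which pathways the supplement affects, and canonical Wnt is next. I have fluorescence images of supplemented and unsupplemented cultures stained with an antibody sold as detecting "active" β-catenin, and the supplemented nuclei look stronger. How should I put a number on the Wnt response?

Measure enrichment in the nucleus, because TGFβ can elevate even "active" β-catenin throughout fibroblasts while Wnt targets remain uninduced. Correct each cell's nuclear and cytoplasmic means using secondary-only backgrounds, divide the first by the second, and compare conditions within each independent batch. Include APC knockdown as a positive control, which should increase that quotient. Stronger nuclei with an unchanged or slightly smaller quotient show only accumulation. Experience across laboratories is mixed and may not transfer to chicken cells, so confirm with a TOP/FOP reporter in matched serum.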